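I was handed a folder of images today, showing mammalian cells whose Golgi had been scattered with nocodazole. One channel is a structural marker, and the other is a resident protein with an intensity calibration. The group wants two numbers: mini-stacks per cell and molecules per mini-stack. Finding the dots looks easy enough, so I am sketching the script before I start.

My first instinct is to count dots and average them, but that assumes each dot is one stack. Nocodazole can leave stable pairs, perhaps half the objects in endothelial cells. With a dimer fraction f, mean content is inflated by 1 + f. At one half, I would overstate content by 50% and miss a third of the stacks. A median could land in either population, and watershed may leave pairs intact.

So I need to count the units inside each dot. I will segment the structural channel without separating touching pairs, then record the long axis L and the resident protein's integrated intensity minus background. Bent shapes need a look, since two stacks can join at an angle.

I also need the length of one stack, l. The endothelial starting value is 0.6 μm, though electron micrographs of our cells would be better. I will deconvolve so that blur does not promote singles to pairs.

Each object then gets n = max(1, round(L/l)). Anything above two I will inspect for crowding or leftover ribbon. After converting intensity to molecules, my answers for each cell are Σ n and Σ molecules / Σ n, using identical objects. Our measured dimer fraction goes beside them.

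What would convince me? Monomers alone should give a similar content, and dimers should be about twice as bright. Failing that, I will question the classification or composition and present the groups separately. I will search for short, doubly bright dots that might be pairs pointing along z, and show how the answers shift with l and threshold.

Reports from different groups conflict, so I cannot assume our cells pair this way. I will request super-resolution images of a subset to tell true pairs from large singles.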